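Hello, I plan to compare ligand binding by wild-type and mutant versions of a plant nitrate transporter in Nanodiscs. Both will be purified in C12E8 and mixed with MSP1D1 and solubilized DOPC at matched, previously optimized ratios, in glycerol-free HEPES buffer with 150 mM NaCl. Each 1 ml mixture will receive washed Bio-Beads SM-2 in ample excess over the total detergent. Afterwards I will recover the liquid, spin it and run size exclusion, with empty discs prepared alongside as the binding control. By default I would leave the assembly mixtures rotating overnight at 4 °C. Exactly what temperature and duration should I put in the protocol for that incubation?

The incubation has to remove detergent while the lipid is fluid and the transporter stays folded. I would judge it from a size-exclusion peak and then a binding signal. The peak only reports absorbing material of a certain size, so it could include empty discs or discs holding inactive protein, and weak binding could reflect poor assembly as easily as the mutation. I need to ask whether a night in the cold makes any of those more likely.

My first concern is lipid phase. With DMPC or DPPC, 4 °C would be well below the melting transition and assembly could suffer. DOPC melts at roughly −17 °C, however, so it remains fluid with about twenty degrees to spare. I have no reason to warm it.

Next is residual detergent, which could leave mixed micelles eluting near the discs or take up a hydrophobic ligand. C12E8 has a low critical micelle concentration, around 0.1 mM, which makes dialysis slow, but Bio-Beads adsorb it well. Cold slows adsorption, so I would distrust a one-hour treatment. With ample beads and continuous mixing in only 1 ml, overnight should be sufficient, and there is no glycerol to interfere with assembly.

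Could the long contact do harm? Beads take up some lipid and occasionally protein, but they strongly favor detergent, and the ratios are already optimized and matched. A less stable mutant might unfold and masquerade as a binding mutant, but warming would generally make that worse, and shortening the incubation risks leaving it in detergent. The spin and column will remove large aggregates, while the empty discs will account for ligand sticking to lipid or scaffold.

I see little risk in the default and nothing that justifies changing it. I would write: incubate at 4 °C for 16 hours with gentle end-over-end rotation, for wild-type, mutant and empty discs alike.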